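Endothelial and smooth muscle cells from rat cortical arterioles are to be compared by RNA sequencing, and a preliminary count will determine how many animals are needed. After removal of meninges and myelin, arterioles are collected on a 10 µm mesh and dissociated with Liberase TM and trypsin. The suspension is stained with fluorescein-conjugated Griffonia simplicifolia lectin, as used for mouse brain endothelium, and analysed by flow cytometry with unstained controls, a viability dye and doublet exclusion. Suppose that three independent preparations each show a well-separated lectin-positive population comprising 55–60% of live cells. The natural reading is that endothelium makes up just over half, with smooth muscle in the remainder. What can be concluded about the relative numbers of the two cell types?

If the lectin marks only endothelium, and endothelium is just over half of your cells, you would see the result you describe. The question is whether a different mixture could give the same plot.

Your viability dye and doublet exclusion deal with sticky dead cells and most endothelial cells still attached to muscle, while the unstained controls rule out autofluorescence. Three agreeing preparations make a chance result unlikely. None of these, however, tells you which cells bind the lectin.

Griffonia lectin recognises sugars, chiefly terminal α-galactose in the case of its B4 form, and their distribution varies with species and tissue. Its usefulness in mouse brain therefore doesn't establish its selectivity in digested rat arterioles. It also binds microglia and macrophages, and the latter sit along these vessels. More seriously, if rat smooth muscle carries the sugar, or retains basement membrane that does, your bright population could contain both of the cell types you want to compare. The negative population could then be fibroblasts, glia and cells whose surface glycoproteins were stripped by trypsin. That would give two well-separated peaks just as reproducibly, and nothing you have measured identifies the remainder as muscle.

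Even correct labels would describe only the cells that survive isolation. A 10 µm mesh can retain capillaries along with arterioles, and digestion need not release both types equally. That matters for a claim about the intact vessel, though for planning animals the recovered yield is what you need. Mistaken identity is the greater risk, because it could spoil both that estimate and any lectin-based sort for sequencing.

For now, you can conclude that 55–60% of live single cells bind the lectin, and the ratio of endothelium to smooth muscle remains unknown. Before fixing animal numbers, co-stain one lectin-labelled preparation for rat CD31 and, after fixation, smooth muscle α-actin, using a CD31 antibody that tolerates your digestion. Then base the number of rats on the yield per animal of whichever identified cell type is scarcer.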